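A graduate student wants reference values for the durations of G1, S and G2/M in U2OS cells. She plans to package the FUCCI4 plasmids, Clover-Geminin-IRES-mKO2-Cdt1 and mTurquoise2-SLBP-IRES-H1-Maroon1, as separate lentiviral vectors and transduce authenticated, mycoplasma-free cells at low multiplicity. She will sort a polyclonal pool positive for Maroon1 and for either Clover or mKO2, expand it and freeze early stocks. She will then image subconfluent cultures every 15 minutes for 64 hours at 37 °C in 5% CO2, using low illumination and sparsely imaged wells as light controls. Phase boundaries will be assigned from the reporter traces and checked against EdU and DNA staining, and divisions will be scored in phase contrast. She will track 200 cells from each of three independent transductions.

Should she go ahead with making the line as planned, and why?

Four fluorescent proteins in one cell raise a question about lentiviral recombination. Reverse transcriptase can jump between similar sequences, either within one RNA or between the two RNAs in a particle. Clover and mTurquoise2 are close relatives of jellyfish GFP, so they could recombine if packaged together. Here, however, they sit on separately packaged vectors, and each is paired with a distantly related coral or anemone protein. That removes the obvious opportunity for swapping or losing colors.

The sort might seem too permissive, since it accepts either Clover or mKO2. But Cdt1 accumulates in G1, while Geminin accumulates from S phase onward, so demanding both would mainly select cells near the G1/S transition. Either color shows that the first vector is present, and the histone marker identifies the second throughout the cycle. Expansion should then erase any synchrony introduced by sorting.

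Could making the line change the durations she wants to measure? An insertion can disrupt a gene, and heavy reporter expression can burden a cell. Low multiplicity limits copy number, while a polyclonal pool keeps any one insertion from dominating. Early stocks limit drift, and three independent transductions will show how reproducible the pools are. All three pools will carry the same proteins, however, so does any of those have an activity of its own? The Cdt1, Geminin and SLBP reporters are fragments chosen for their degradation signals. H1-Maroon1 contains a whole linker histone, made continuously and bound to chromatin throughout the cycle. Extra linker histone could disturb replication or transcription and slow proliferation even at one copy per cell, and her sort ensures that every cell expresses it.

Her controls would miss this. The sparsely imaged wells carry the same fusion, and EdU and DNA staining would simply confirm that a lengthened phase was correctly labeled. Nor does she need the marker. It reveals mitotic condensation, whereas she treats G2/M as one interval and scores division in phase contrast.

She should delete H1-Maroon1 before packaging and sort for mTurquoise2 together with either Clover or mKO2. The three remaining reporters give all the boundaries she wants. Before calling the durations reference values, she should confirm that the finished pools double as fast as the parental cells.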